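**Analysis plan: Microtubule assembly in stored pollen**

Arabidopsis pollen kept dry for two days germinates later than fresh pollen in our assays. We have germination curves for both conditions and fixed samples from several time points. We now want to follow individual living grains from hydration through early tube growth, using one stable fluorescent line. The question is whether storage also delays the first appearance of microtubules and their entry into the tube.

**Reporter.** We will use LAT52::mCherry-MBD, an N-terminal fusion to the MAP4 microtubule-binding domain, which marks arrays before and after germination. Tubulin fusions would leave assembly time unmeasurable, because they remain mostly diffuse in grains even when natively expressed in the corresponding mutant. EB1 fusions offer no usable substitute.

**Line acceptance.** We will require a homozygous, moderately expressing line with normal germination, tube elongation and fertility. Its filaments must disappear after about 15 minutes in 1.5 μM oryzalin. Because support for the marker is qualitative and findings vary across labs, we will check grains and tubes against anti-β-tubulin staining of wild type and reject lines with excess bundles.

**Acquisition.** Recording will start on dry grains in a humid dish. Adding germination medium with 0.5% agarose will define time zero.

**Outcomes.** A blinded scorer will record time to the first filaments and tube length at microtubule entry. Fresh and stored pollen will be compared with the plant as the replicate. Conclusions will concern MBD-labelled microtubules, since the domain may favour certain populations or alter dynamics slightly.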